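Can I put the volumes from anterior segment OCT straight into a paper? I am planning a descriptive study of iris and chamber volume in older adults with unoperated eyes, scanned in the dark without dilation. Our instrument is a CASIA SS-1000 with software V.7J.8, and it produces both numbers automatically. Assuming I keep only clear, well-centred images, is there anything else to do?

You need to correct the outlines before publishing iris volume. Even on excellent images, that software cuts off the root on nearly every slice and the pupil margin on around half or more. Expect iris volume to average 7-10% less than an expert would trace, with narrow or wide angles. Chamber volume fares much better, at about 1% too high.

Go through all 128 radial slices per eye in the built-in editor. Most importantly, take the iris all the way to its junction with the ciliary body and to the pupil margin. Then shift the angle recess, which tends to sit on the ciliary body, to the apex of the angle. Tidy the posterior iris and anterior lens surfaces wherever they stray, and recompute both volumes. A second reader can review the slices if you want a check on your edits.

Adding the average shortfall is tempting, but some eyes lose much more than others, so the result is only approximate. Automatic readings would do for chamber volume alone if a few percent of error were acceptable. Since you want iris volume too, edit every slice and publish the recomputed values.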